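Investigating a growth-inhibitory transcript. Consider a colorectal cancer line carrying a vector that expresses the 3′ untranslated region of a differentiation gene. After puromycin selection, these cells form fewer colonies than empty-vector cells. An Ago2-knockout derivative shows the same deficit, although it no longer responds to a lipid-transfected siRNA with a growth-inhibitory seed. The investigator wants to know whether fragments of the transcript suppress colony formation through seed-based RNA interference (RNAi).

Failure to rescue an expressed transcript's phenotype weighs against RNAi only if the knockout rescues a seed-acting control produced in the same manner. All four Argonautes can mediate seed repression, and cells lacking Ago2 may ignore a transfected siRNA yet respond to expressed shRNAs. This behavior is documented for few RNAs, and laboratories disagree, so test for it with the first two steps, which matter most.

1. Express at least two known seed-acting shRNAs and a scrambled hairpin from comparable vectors, matching puromycin selection and colony growth time. Confirm expression. Within each genotype, divide each construct's colony count by that of its negative control.

2. Interpret the shRNAs before the transcript. If they lose activity in the knockout while the transcript retains it, you have evidence against RNAi. If they remain active or were omitted, state only that Ago2 is unnecessary in these cells and RNAi is still possible. Persistence does not support RNAi, since another mechanism could be responsible.

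3. When the controls persist, also remove Ago1 and Ago3, repeat the controls, and measure Ago4. Even a triple knockout may retain RNAi.

4. Repeat in another cell line, because dependence on Ago2 varies with background.

5. Capture all four Argonautes with the TNRC6-derived T6B peptide, and sequence bound small RNAs from transcript-expressing and empty-vector cells. Divide transcript-derived reads of 18–25 nucleotides by total reads. Extract their seeds at positions 2–7 and test abundant species as siRNAs. Where seed-toxicity scores exist, compare enriched and depleted endogenous RNAs too. This wider pool may track the phenotype when transcript-derived seeds do not, though such evidence is correlative.

Drosha or Dicer knockouts offer no RNAi-free shortcut. Fragments can load without either enzyme, and seed effects may strengthen, probably because fewer miRNAs compete for Argonautes. Matching delivery matters less for effects that require Ago2 slicing.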